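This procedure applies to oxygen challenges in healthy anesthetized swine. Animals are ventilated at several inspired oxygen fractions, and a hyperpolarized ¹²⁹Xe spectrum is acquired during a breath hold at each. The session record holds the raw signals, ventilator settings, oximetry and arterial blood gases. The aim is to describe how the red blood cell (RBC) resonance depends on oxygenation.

1. Plan for a decline of about 1 ppm per 100 mmHg of arterial oxygen pressure (PaO₂) between 180 and 390 mmHg, starting near 208.8 ppm. The human pattern of a rise followed by a plateau misleads in swine.
2. Randomize the oxygen levels, standardize inflation and defer gadolinium, so that time, volume and contrast cannot imitate a response.
3. Equilibrate for about 20 minutes and measure PaO₂ just before scanning. The resonance appears to continue falling after oximetry has stopped changing.
4. Seed a time-domain fit from your own mean spectrum, using a Voigt membrane line and Lorentzians for gas and RBC. Human presets can exclude the swine peak.
5. Record the distance between the RBC and membrane peaks. The membrane is nearly stationary, so equal movement of both points to the reference.
6. Regress RBC shift on PaO₂, comparing linear and logarithmic forms. Support for the planning slope is limited, so rely on your own curve and restrict it to healthy swine.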